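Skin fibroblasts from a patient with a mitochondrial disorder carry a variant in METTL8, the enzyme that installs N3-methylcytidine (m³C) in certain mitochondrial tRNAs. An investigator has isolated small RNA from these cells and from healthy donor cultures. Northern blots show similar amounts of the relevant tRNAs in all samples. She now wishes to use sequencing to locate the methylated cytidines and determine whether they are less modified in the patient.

Sequencing reveals m³C when a reverse transcriptase miscopies it and carries on, so the choice of enzyme largely determines the signal. Error-prone HIV-1 RT and its m¹A-evolved variant RT-1306 look like natural choices. However, behavior at ordinary bases or at m¹A is an unreliable guide to m³C. The M-MuLV derivative ProtoScript II tends to stall less there than HIV-1 RT and gives slightly more mismatches than either. Begin with it.

To prepare libraries, mix a synthetic m³C RNA into each sample and ligate the 3′ adapter. Material permitting, demethylate about two-thirds with AlkB D135S for two hours at 25 °C, keeping the remainder as untreated replicates. Incubate all portions with ProtoScript II in the manufacturer's buffer, 1 mM dNTPs and 10 mM DTT for one hour at 42 °C. Continue for 16 hours at 35 °C, although this may not be essential. Attach the second adapter to the cDNA, which preserves incomplete copies.

Examine the synthetic RNA first. Count stops before the site, stops immediately after it, and read-through products, noting mismatches. Divide mutated read-through reads by all reads reaching the site, stops included. This fraction also lets you test other enzymes, whose order is uncertain beyond one sequence context and could shift with optimized magnesium.

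Next calculate two quantities for every cytidine:

Mutation rate = non-C calls / coverage

AlkB sensitivity = 1 − (treated rate / untreated rate)

Most changes will be C-to-T. Provisionally accept sites with at least 20 reads, 20% mutation and 50% sensitivity, then refine these limits against unmodified cytidines and replicates.

Position 32 of serine and threonine tRNAs provides a biological check. In healthy cells, mitochondrial threonine tRNA can show mismatches in roughly three-quarters of reads, and almost none after AlkB. A lower rate in the patient indicates less methylation, but a percentage occupancy requires calibration. Unfamiliar sites need independent confirmation.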